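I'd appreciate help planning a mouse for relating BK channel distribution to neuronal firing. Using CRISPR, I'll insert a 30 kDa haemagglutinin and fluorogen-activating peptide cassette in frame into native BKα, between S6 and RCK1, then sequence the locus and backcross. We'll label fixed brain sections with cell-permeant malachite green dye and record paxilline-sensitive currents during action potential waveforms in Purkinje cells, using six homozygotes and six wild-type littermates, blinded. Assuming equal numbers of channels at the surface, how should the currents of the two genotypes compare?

The position of the tag deserves the closest look. The stretch between S6 and RCK1 is the C-linker, a tether of roughly 17 residues through which the calcium-sensing gating ring pulls on the pore. Its length matters: adding even a few residues weakens that coupling and shifts activation towards more positive voltages. Your cassette adds roughly 270 residues, and in homozygotes it does so in all four subunits. A folded domain there could also disrupt contacts between the gating ring and the voltage sensors.

Would that be enough to show in your recordings? A Purkinje spike lasts only a fraction of a millisecond, so BK current depends on rapid opening in response to depolarisation and local calcium. A shift of a few tens of millivolts, or slower activation, would remove much of it, and this insertion is likely to do at least that. Correct sequence and bright labelling would give no reassurance, since neither reports gating.

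Even with equal surface numbers, I would expect much smaller paxilline-sensitive currents in homozygotes, possibly almost none during action potential waveforms. The mice could resemble BK loss-of-function animals, with altered Purkinje firing and ataxia, which would defeat your purpose. Move the cassette to a terminus, such as the extracellular N-terminus, and before making the mouse compare tagged and untagged channels in a cell line for surface expression, activation kinetics and conductance-voltage curves at several calcium concentrations.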